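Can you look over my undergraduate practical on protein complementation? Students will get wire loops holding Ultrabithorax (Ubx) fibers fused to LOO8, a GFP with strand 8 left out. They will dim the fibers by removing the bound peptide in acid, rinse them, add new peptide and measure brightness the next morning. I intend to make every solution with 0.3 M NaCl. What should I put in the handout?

As written, your students will see no meaningful return of green. These fibers stay unresponsive after stripping and rinsing at 0.3–0.5 M NaCl, possibly because emptied LOO8 latches onto Ubx. Salt at 1.0–1.25 M restores recovery, but 1.5 M makes background and signal indistinguishable. Specify 1.25 M in both the 10-minute pH 2.0 glycine strip and three 10-minute pH 8.0 phosphate rinses. Have each pair incubate two loops overnight at 25°C in phosphate with 0.5 M NaCl, one with 120 µM peptide and one without, and report the difference.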